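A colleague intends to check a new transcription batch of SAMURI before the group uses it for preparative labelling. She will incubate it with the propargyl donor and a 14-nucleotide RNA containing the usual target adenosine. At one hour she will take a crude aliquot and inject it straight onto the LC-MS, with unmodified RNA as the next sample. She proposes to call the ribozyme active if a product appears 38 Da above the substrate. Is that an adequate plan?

Yes, her expected mass is correct. The concern with this chemistry arises later in a preparation. Short RNA propargylated at adenosine N3 reads +28 Da once it has been through denaturing gel purification, although it still clicks, and someone insisting on +38 Da could then throw away good material. Whether that change needs the workup or only the elapsed time remains open, so stored and long-incubated samples also deserve a wider search.

Her aliquot goes directly from a one-hour reaction into the instrument. At that stage the product is +38 Da, and neither purification nor storage enters into the measurement. She can follow the ordinary procedure.

1. She should have the instrument ready before starting the reaction, so that sampling and injection follow her schedule.
2. She should calculate the substrate mass and add 38 Da for one propargyl group replacing a hydrogen.
3. At one hour, she should inject the crude aliquot, then run the unmodified RNA under identical conditions. That reference exposes any calibration offset or impurity already in the substrate.
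4. She should deconvolute the signals belonging to the short RNA, keeping them separate from those of the larger ribozyme.
5. She should confirm that the +38 Da species is specific to the reaction. As in any oligonucleotide spectrum, good desalting on the column matters, because a potassium adduct also adds about 38 Da.
6. She should record product and remaining substrate, treating their relative signals as an approximate guide to conversion.

Her question is simply whether this ribozyme batch transfers the group. A second spectrum after a gel, a split-sample stability comparison and a digest would add work without changing that answer. I would approve the plan as written and release the ribozyme if the +38 Da product appears.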